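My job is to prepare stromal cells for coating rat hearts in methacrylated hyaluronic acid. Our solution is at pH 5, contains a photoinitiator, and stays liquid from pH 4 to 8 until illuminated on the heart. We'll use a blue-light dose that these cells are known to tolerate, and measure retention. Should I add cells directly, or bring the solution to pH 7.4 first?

Light damage is the natural worry, but the dose is already known to be tolerated.

Adjusting a carrier before delivery gives me pause, because a material that sets too soon probably can't form a cohesive coat later. In PuraMatrix, adding base produces clumps and increases cell death, and sonicating them yields a material that won't stay on the heart. That peptide is best applied acidic.

For the same trouble to arise here, raising the pH would have to start the setting. It doesn't: our polymer is still liquid at 7.4, and its network forms only under the lamp, on the tissue. Leaving the cells in acid would buy me nothing.

I'll take the second route. I'll adjust to pH 7.4 in isotonic buffer, fold in the cells, spread the liquid and illuminate as usual.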